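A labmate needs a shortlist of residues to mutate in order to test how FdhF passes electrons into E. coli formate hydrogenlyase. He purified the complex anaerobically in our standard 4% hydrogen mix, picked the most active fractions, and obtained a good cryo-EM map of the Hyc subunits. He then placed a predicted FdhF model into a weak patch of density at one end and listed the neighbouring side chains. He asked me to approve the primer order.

The order should wait, because the shortlist depends on an interface that his sample probably did not contain. Under hydrogen, this enzyme purifies with excellent activity but only traces of FdhF. A model placed in faint density could therefore send him after the wrong residues.

He should first examine the existing sample for the 80 kDa subunit. If it is scarce, he needs a new preparation from fermentatively grown cells, handled in air from breakage to grid freezing. He should take the earlier main gel-filtration species, pool by co-elution of FdhF with the Hyc proteins, and confirm the band by mass spectrometry. Occupancy will be partial, so the interface should be built from the particles that carry FdhF. He can then choose residues at its contacts with HycB and HycF.

Those contacts will belong to an air-exposed complex with a damaged [NiFe] site, and the mutations will test whether they matter in working enzyme. Hydrogenase measurements still call for anaerobic protein, but tests of electron flow from formate need FdhF present and are better done in intact cells.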